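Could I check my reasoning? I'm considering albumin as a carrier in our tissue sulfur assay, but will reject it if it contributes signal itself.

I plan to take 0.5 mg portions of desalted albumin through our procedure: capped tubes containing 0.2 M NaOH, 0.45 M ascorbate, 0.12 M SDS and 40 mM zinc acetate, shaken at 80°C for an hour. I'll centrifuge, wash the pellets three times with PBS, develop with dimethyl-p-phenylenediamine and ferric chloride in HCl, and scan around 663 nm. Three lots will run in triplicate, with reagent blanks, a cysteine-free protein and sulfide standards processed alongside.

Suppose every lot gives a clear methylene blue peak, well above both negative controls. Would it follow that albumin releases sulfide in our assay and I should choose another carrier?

A useful starting point is how much sulfur the carrier contains. Half a milligram of albumin is about 7.5 nmol, and its 17 disulfides per molecule amount to roughly 130 nmol of disulfide. Hot alkali can cleave these bonds by elimination, giving persulfides that yield sulfide under reducing conditions. Even 10 percent conversion, developed in about a millilitre, would give an absorbance of roughly 0.3 to 0.4. A clear peak is therefore chemically plausible.

The trap is unlikely to run out. Zinc at 40 mM supplies 40 µmol per millilitre, a roughly hundredfold excess or more over all the protein's sulfur at that volume. Some will form hydroxide or zincate, but zinc sulfide is much less soluble and should survive the PBS washes. The actual alkalinity depends on whether ascorbate is added as the salt or the acid, but the test uses the same mixture as the tissue assay, so the answer applies either way.

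Ascorbate could consume the ferric oxidant, and SDS could alter the dye's spectrum. Three washes should, however, dilute both by roughly a thousandfold or more, and the processed standards would reveal poor colour development. These effects would also tend to weaken a peak rather than create one. Protein turbidity would produce a sloping background instead of a methylene blue band, while the reagent blanks and cysteine-free protein account for reagent contamination and general protein effects.

The remaining ambiguity is whether the sulfide comes from structural disulfides or from sulfur already bound to albumin as persulfide. Desalting and agreement among three lots argue against a stray soluble contaminant, but cannot separate those two sources. That distinction does not affect the decision, since either source would accompany the carrier into tissue samples.

The proposed result would support, with high confidence, the reading that albumin releases sulfide under these assay conditions and risks inflating tissue values. The test should go ahead as planned, and that outcome would justify choosing another carrier.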